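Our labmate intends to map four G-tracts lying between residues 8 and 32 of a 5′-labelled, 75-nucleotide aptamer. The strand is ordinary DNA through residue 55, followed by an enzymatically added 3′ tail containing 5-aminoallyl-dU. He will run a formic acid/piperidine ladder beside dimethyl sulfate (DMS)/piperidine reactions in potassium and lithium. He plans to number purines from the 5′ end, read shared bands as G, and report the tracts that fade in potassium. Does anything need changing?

His plan works as written. Enzymatically made aptamer DNA is cleaved at aminoallyl-dU in both reactions, producing guanine-like bands that upset the count when modified residues lie within or before the region being numbered. His all lie beyond residue 55. With the label at the 5′ end, cuts there give longer fragments that run above the G-tract bands and never enter his count.

Through residue 32, he should read the ladder as A and G, the DMS bands as mainly G and thymines as gaps, then report the potassium-protected tracts as planned.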